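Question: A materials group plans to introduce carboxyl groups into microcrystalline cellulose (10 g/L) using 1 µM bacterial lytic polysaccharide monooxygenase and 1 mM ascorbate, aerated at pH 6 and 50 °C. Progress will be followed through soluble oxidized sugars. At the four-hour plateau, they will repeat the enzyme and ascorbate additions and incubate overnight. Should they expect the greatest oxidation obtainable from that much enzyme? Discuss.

Model answer: Not necessarily. The plan renews a stimulus in full without asking whether less would do better, and useful output often peaks at an intermediate dose. Engineered tomato tissue bathed in a regeneration inducer makes embryos that stall, possibly from crowding or overexpression, whereas a little bead of inducer can yield whole plants.

The stimulus here is ascorbate, which in surplus probably produces enough peroxide to damage the enzyme. The group may thus get less oxidation than they could, and underrate the treatment.

Under these conditions the enzyme can give out while reductant and substrate remain. Fresh enzyme alone then restarts production, and accompanying it with ascorbate can lower the soluble yield. They should divide a stalled batch among 1 µM copper-loaded enzyme, 1 mM ascorbate, both and neither, and compare after 20 hours. A matching loss on the solid is only a suspicion, so they should also measure its carboxyl content, and add enzyme alone unless the combination proves better.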